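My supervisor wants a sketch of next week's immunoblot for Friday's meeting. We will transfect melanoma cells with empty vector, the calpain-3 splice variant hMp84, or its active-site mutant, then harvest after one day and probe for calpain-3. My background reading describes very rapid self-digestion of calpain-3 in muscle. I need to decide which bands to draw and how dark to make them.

I will draw substantial, comparable 84 kDa bands for both constructs, with matching fragments, including one near 60 kDa, perhaps lighter in the mutant. Copying the muscle pattern would exaggerate the difference. Inactivation removes only self-cleavage, while this variant may autolyze slowly and still be cut by other enzymes. I nevertheless expect essentially only the wild type to harm the cells.

The evidence is limited and qualitative, so I will compare fragment / (fragment + full-length) signal between our lanes and check activity separately with a substrate.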